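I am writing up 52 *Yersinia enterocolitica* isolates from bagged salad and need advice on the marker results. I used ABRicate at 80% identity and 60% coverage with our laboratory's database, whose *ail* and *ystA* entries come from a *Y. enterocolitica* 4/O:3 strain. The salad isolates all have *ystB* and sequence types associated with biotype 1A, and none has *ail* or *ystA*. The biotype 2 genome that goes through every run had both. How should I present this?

Present the salad isolates as negative for *ail*. The deciding detail is that your reference comes from *Y. enterocolitica* itself.

An empty *ail* column would be doubtful had you relied on stock VFDB. At those thresholds it can overlook all carriers in this species, even though it picks up their other virulence genes and the *ail* of *Y. pseudotuberculosis*. The likely explanation is a reference too distant to match, and the remedy is to test a known carrier and annotate the assemblies. Your database has no such species mismatch, and your biotype 2 genome shows that it recognises an independent carrier.

Go ahead with the normal write-up. Tabulate sequence type, *ail*, *ystA* and *ystB* for each isolate. In the methods, give the reference accessions, database version, cutoffs and control result. In the results, say that *ail* was detected in none of the 52 isolates and that their combined profiles are consistent with biotype 1A. Avoid calling them harmless, because the clinical role of that biotype is still debated.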